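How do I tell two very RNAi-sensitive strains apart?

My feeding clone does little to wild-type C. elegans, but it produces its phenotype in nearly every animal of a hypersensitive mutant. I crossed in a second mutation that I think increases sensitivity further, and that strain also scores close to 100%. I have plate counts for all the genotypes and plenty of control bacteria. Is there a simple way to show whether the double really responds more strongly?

Cut the RNAi culture with empty-vector culture of equal density, but only slightly: try 100%, 85%, 75%, 67% and 50% RNAi by volume. With a weak clone, almost full penetrance can sit at the edge of a cliff, and an ordinary log series steps straight over it.

Keep the highest dose at which your more sensitive single scores around 5–20%, then compare the double with both singles on that batch. You're looking for a rise, so there's no need to hit 50% penetrance. Support for these numbers is slim, so let your titration settle them.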